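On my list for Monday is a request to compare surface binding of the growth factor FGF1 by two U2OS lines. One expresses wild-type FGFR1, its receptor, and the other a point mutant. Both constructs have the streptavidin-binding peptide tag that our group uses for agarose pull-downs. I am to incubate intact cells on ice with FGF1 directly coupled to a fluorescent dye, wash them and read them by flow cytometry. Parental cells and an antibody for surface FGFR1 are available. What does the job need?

Seeing FGF1 next to that tag makes me think of the pull-down problem. Recombinant FGF1 clings strongly to streptavidin-agarose, even without receptor. When those beads are eluted in denaturing buffer, the stuck ligand joins the receptor-bound ligand, and a mutant can look more competent than it is.

But where would the beads be on Monday? There aren't any. The tag is simply part of the construct, the dye is attached directly to the ligand, and the instrument measures fluorescence on whole cells. Retention by resin cannot enter that number, so I have no reason to replace FGF1 or to test it on agarose.

This is an ordinary cell-binding experiment. I will keep the samples cold to limit uptake, use a range of ligand concentrations and gate on live single cells. The parental line will give me the usual baseline for binding to the cell surface, and antibody staining of parallel samples will account for receptor expression. I will book the cytometer and use the labeled FGF1 as requested.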